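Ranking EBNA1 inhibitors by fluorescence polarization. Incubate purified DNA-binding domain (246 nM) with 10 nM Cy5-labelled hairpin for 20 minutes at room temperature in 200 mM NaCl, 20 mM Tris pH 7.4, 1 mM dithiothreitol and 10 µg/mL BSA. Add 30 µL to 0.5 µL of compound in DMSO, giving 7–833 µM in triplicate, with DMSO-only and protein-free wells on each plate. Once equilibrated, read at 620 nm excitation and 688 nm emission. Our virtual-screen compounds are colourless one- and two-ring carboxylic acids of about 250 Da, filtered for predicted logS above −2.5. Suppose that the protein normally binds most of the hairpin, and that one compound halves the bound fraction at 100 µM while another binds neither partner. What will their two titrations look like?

Polarization reports how much hairpin is tumbling slowly with the protein, so displacement should lower it, provided that the compounds disturb neither the optics nor the solution.

Optical interference would require appreciable absorption or emission at 620–688 nm, which is very unlikely for small, colourless acids. Scattering from precipitate could also distort the top doses, but the solubility filter corresponds to about 3 mM, against a maximum of 0.83 mM. Predictions can miss, although ionization at pH 7.4 adds margin and also makes aggregation less likely.

Acidification deserves a calculation because Tris is below its best buffering range. Roughly 3.3 mM is present as free base, so 0.83 mM of a monoacid would lower the pH by only about 0.15 units. That is unlikely to release much DNA. DMSO is constant at about 1.6% and is matched in the controls.

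The inhibitor should therefore give a descending sigmoid against log concentration, starting near the DMSO-only value and passing halfway to the protein-free value at about 100 µM. For a simple curve with a slope near one, roughly 93% of the initial binding remains at 7 µM and 10% at 833 µM, so the lower plateau is approached but not quite reached. Excess protein can steepen the curve somewhat, and makes the midpoint an assay-specific IC50, suitable for ranking but not equal to the dissociation constant. The non-binder should give a flat line, within noise, at the high DMSO-only polarization throughout.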